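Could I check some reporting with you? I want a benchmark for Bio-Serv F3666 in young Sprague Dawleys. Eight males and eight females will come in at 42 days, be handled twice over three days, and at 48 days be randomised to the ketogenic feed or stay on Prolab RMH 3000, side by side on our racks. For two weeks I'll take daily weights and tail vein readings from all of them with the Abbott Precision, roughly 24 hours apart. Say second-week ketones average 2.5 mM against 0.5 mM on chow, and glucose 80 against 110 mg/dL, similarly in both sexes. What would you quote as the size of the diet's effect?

Let's start with what the meter senses. Each strip turns an enzyme reaction into a current, and the ketone strip responds to D-β-hydroxybutyrate, so we aren't counting acetoacetate or acetone. Haematocrit can bias strip readings, and hydration may differ between diets, but a modest shift could not create a fivefold ketone difference and is unlikely to explain a 27% glucose drop. All four means sit within the meter's range.

Next we should ask whether daily tail sampling could produce the signal. Restraint can raise glucose within minutes and encourage lipolysis, but both groups get the same handling, and by week two they have had days to habituate. If the feed did nothing, we would see both groups near 0.5 mM and 110 mg/dL, stress included. To mislead us, a brief tail prick would have to generate a good part of a 2 mM gap in one group alone, which is implausible. It might nudge both glucose means upwards, but that largely cancels when we subtract.

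Then we have the feed itself. F3666 is very low in protein as well as carbohydrate, so these growing rats will probably gain much less weight than the controls, and may initially lose some. That would matter if we credited everything to carbohydrate restriction. Since we are benchmarking this product, its protein content and any change in intake are part of the effect we want.

So we can quote the differences against concurrent chow controls. In week two, F3666 raised blood β-hydroxybutyrate by 2.0 mM (2.5 versus 0.5, about fivefold) and lowered glucose by 30 mg/dL (80 versus 110, about 27%) relative to Prolab RMH 3000, similarly in both sexes. We would lead with the absolute differences, calculate intervals from each rat's second-week mean, and show the weight curves alongside.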